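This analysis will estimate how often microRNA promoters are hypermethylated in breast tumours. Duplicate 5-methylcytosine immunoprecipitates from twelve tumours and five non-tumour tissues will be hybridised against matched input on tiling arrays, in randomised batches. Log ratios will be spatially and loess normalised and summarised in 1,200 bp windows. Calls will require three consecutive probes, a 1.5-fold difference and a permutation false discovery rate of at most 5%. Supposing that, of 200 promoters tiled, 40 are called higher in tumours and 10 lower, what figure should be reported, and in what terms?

I first wonder whether the DNA still carries the marks it had in the patient. After excision, a cell runs short of oxygen and changes its signalling and transcription within minutes. Promoter methylation, though, is covalent and changes mainly over cell divisions. Ordinary delays before freezing are very unlikely to shift it enough to give a 1.5-fold difference.

Next, the DNA is sheared, denatured and captured according to its methylcytosine density, so I am measuring enrichment, with biases from sequence and probe behaviour. To create forty false calls, those biases would have to differ systematically between tumours and controls. The same probes serve both groups, matched input largely handles copy number, and randomised batches keep processing from tracking diagnosis. Loess normalisation could compress a widespread shift or exaggerate a few apparent losses, but I would not expect it to manufacture this predominance of gains over consecutive probes. Bisulfite sequencing of several calls would be a reasonable confirmation.

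I also consider which cells supplied the DNA. Non-tumour breast contains proportionally more fat and stroma, so some lineage-specific promoters may differ through composition alone. That could affect individual calls, including losses at epithelial microRNAs, but most promoter CpG islands are unmethylated across normal cell types, so it is unlikely to explain most gains.

I would report 20%: "Of 200 microRNA promoters tiled, 40 (20%) were hypermethylated in twelve breast tumours relative to five non-tumour tissues, as measured by methylcytosine immunoprecipitation, at a false discovery rate of at most 5%." I would list the ten hypomethylated promoters (5%) separately and use 25% only for differential methylation in either direction. The 20% is a proportion of the promoters surveyed, so stating how many patients carry each change would require tumour-by-tumour calls.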